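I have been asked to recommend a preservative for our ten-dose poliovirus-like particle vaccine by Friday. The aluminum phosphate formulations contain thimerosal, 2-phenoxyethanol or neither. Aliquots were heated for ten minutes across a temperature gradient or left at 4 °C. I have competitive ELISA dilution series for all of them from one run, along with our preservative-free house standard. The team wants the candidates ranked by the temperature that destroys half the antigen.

These readings arise when antibody that the vaccine failed to capture binds an antigen-coated well. Spinning removes the aluminum beforehand, but anything dissolved goes along, including thimerosal. That matters because thimerosal can depress maximum signal and alter the slope, possibly by harming the coating or antibody. Against the house standard, I could mistake those paler wells for surviving antigen. Dividing by the unheated result would not reliably rescue curves of different shapes.

So I will overlay the unheated curves first, then make each formulation's 4 °C aliquot its own reference. With x as nominal concentration, I fit:

OD = bottom + (top − bottom)/(1 + (x/EC50)^slope).

Heated aliquots inherit the plateaus and slope of their own reference, leaving only EC50 free. After checking residuals, I calculate percent remaining as 100 × reference EC50/heated EC50 and interpolate the temperature at 50%.

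Thimerosal may still cost several degrees, since matching leaves real destabilization visible. Any repeat must include all three candidates together, because this temperature can drift a few degrees between days.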